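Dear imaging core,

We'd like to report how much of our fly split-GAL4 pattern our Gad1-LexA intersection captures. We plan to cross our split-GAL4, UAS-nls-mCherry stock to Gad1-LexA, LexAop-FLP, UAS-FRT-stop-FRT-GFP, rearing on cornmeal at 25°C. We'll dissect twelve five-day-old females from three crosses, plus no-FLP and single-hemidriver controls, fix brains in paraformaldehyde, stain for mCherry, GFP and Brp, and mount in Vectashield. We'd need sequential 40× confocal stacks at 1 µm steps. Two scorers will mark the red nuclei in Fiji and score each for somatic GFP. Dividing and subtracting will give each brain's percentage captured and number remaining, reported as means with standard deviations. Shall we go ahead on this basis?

Thanks for the detailed plan. A green soma here means that the stop cassette was excised at some point and that the split-GAL4 has recently been active in that cell. Because excision is permanent, transient developmental Gad1-LexA activity or basal FLP expression could label neurons that are not GABAergic in the adult, while incomplete excision could miss some that are. That would matter if you were assigning transmitter identity. You are asking what this genetic combination captures, however, and those behaviours are part of the tool you are measuring.

Green signal could also arise without excision, through cassette read-through, autofluorescence or antibody cross-reaction. Your no-FLP brains should reveal all three, and the single-hemidriver controls cover expression without reconstituted GAL4. Sequential acquisition limits bleed-through between channels.

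The denominator would be a concern if it came from different flies or changed upon recombination. Your nuclear mCherry is independent of FLP and counted in the same brain, so captured and remaining cells are two parts of one population, and the subtraction is valid. Two UAS reporters could compete for GAL4, but immunostaining makes it unlikely that this would hide many cells. GFP in passing neurites could be mistaken for a positive cell, though starting from red nuclei and requiring somatic signal guards against that. Fly neuronal nuclei are roughly 2 to 5 µm across, so 1 µm steps at 40× should sample each in more than one plane.

We are fairly confident that none of these risks undermines your measurement, so please go ahead as planned. The counts should support the statement you propose, namely the percentage of the split-GAL4 pattern labelled by this intersection in five-day-old females and the number of cells left unlabelled.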